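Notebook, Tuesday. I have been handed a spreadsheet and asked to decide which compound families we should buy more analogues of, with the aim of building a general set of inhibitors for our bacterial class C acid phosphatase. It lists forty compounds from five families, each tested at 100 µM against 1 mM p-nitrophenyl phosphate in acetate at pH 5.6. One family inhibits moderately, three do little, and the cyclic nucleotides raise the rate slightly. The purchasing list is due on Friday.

If I buy from this sheet, I write off four families on the strength of one pH. Inhibition can be hidden where the enzyme is fastest, and an apparent activator there can be an inhibitor at pH 8. The evidence for that reversal is narrow, so I cannot assume it for our nucleotides. I have to measure it.

I will rerun all forty in acetate at pH 5.6 and Tris at pH 8, with matched salt, magnesium and detergent. First I need a linear time course in each, adding time or enzyme if pH 8 is slow. I will quench 60 µL in 100 µL of 3 M NaOH, read at 405 nm, subtract enzyme-free blanks and divide by the vehicle rate at that pH. The two columns stay separate, because averaging could erase a hit.

The nucleotides also get a dose series at both values, and I will check that stimulation with tag-free protein and size-exclusion chromatography.

Any family with reproducible inhibition in either column stays in contention. Before spending money, I will confirm its best member at the inhibitory pH in a second buffer.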